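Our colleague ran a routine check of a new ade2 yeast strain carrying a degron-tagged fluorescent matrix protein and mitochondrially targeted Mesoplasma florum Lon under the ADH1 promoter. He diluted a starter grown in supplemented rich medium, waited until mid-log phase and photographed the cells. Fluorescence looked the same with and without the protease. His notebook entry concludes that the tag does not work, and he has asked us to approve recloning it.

Rejecting the tag now could mean discarding a working strain. In ade2 cells, degradation by this protease becomes detectable only as adenine runs out and growth slows. The ADH1 promoter does not bypass that requirement, so a mid-log culture in supplemented rich medium is likely to look negative regardless of the tag.

He should repeat the check in synthetic complete medium with 2% glucose and only 19 mg/L adenine. A fresh colony goes into 5 mL in a 50 mL tube and shakes at 30°C and 180 rpm for 16–18 hours, with no back-dilution. He should let it turn red, because that signals adenine depletion. Raising adenine to 50 mg/L would block degradation.

Protease-free and degron-free controls must be imaged at the same time, since untagged mitochondrial GFP brightens under these conditions. With a working system, most cells should lose most of their tagged signal. The evidence comes mainly from W303 reporters, so a parallel high-adenine culture is a useful check in his background. Recloning can wait for that result.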